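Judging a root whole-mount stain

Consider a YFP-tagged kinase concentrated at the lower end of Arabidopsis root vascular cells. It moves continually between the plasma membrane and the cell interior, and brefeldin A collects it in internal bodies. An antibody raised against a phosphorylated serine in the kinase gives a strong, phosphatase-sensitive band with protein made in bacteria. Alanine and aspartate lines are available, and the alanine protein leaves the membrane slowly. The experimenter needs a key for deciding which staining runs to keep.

It is tempting to require staining in untreated wild type and none in either mutant. However, YFP shows all of the kinase, and the antibody shows only its modified fraction. If phosphorylation accompanies departure, the brightest membrane may be unstained, with the phosphorylated form existing briefly elsewhere. The bacterial band does not settle this, because kinases can emerge from bacteria already phosphorylated. Some antibodies also bind aspartate well, and since phosphatases cannot erase it, that mutant can stain where wild type does not.

1. Run wild-type, phosphatase-treated, alanine and aspartate proteins on one blot. If aspartate is recognized and the dephosphorylated and alanine forms are weak or blank, try it as a positive control for detection. It says nothing about phosphorylation.
2. Predict the location of the modified pool. Slow departure of the alanine protein points to the interior.
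3. Stain wild type with and without trapping, starting with 10 µM brefeldin A for 30 minutes. Measure antibody intensity and colocalization with YFP separately for membrane and interior.
4. Treat the negatives identically. Use a knockout that also lacks relatives sharing the epitope, and check the alanine line in tissue, where those relatives may contribute signal.
5. Compare aspartate and wild-type membranes. Staining of the former argues against poor antibody penetration.
6. Derive thresholds from these controls over independent runs.

Once the antibody is validated, keep runs in which aspartate staining follows YFP, treated wild type gains internal signal on YFP, and treated negatives show no comparable gain. Discard runs in which established positives fail or negatives look positive. Blank membranes in untreated wild type are acceptable.

This scheme rests on one antibody, with overexpressed wild-type protein, and many antibodies ignore aspartate. The drug might also induce phosphorylation, and membrane epitopes might be masked, so internal staining does not prove that phosphorylation causes release.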